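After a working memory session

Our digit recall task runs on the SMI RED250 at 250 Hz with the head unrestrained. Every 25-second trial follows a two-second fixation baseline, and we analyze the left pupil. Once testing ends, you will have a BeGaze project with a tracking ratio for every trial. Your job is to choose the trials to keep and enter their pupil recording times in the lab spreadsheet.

1. Use the ratio only to reject plainly bad trials. It ignores loss labeled as blinking, apparently however long that lasts, so even 98% can conceal a large gap.

2. Export raw times, diameters and labels per eye, because the eyes can differ.

3. Count unprocessed left-eye samples with positive diameters and no blink label. Divide by 250 for measured seconds and again by 25 for coverage. This shows what was actually recorded.

4. Reject trials with any blink beyond 5,000 ms, since real blinks last well under a second. Watch coverage too, as short gaps accumulate.

5. Demand 200 valid baseline samples and no baseline blink beyond 500 ms, because baseline errors spread through the trial.

6. Delete 100 ms on each side of blinks, where diameters are distorted. Finish cleaning and recount for usable seconds.

7. Log both times, their medians and minima, and exclusions by rule, so others can judge quality.

8. Graph coverage against the ratio and examine both eyes in mismatched trials. Our limits rest on thin evidence and may need adjusting.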